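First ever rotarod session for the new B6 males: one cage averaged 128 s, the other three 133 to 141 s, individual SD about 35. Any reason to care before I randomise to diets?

No, that is ordinary variation. With an individual SD of 35 s and, say, four or five mice per cage, the standard error of a cage mean is about 16 to 18 s, so a gap of 5 to 13 s is well within chance.

Go ahead and randomise. If diet is delivered by cage, the cage is your experimental unit, and two cages per diet gives very little power, so add cages if you can. Avoid remixing adult males, as they will fight. First sessions partly reflect learning, so run another two days before starting the diets and use the last day's mean as a baseline covariate.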